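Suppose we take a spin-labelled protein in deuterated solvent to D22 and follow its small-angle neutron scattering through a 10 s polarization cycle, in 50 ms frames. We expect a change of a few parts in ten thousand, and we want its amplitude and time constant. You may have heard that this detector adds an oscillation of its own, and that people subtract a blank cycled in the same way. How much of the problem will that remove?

I cannot promise you a percentage. The correction is workable, but it assumes a stable detector and a blank that reproduces the oscillation.

Consider what we face. Beam leaking past the beamstop oscillates by nearly one part in a thousand, and this survives both summing cycles and removing their mean. Spread along the wires is the likely source of a low-Q background that can rival our signal. So first minimize leakage, and never normalize by an unchecked spot, since that puts its oscillation everywhere.

Then run matched solvent with identical microwave cycle, trigger, frames, geometry and beamstop, to comparable statistics. Check that its spots oscillate like the sample's. Put both runs on one scale, remove each cycle mean, and subtract the blank's cosine and sine components at the cycle frequency, at every Q.

This has not been shown to beat fitting the signal plus a background varying in Q and time, with the polarization change constrained by NMR. Expect similar amplitudes but somewhat different time constants, possibly because smoothing and assumed polarization differ. We will subtract the blank, and hold those two fixed in any cross-check.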